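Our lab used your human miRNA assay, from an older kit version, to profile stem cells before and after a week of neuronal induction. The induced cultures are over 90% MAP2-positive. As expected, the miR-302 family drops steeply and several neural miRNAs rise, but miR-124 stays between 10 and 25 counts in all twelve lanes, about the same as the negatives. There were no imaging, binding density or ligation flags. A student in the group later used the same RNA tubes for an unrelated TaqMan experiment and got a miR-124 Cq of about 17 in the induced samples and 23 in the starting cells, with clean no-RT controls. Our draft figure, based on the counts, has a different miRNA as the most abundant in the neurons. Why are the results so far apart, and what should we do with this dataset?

The panel is most likely failing to detect miR-124, as the nCounter human v1 kit can even when it dominates induced neurons. A Cq of 17 indicates plenty of it, and six cycles suggests roughly 60-fold induction. Using the same RNA, with other miRNAs behaving sensibly, makes a sample problem unlikely.

The cause is uncertain. Ligation tagging can miss an isoform with a different 3' end, or the probe or bridge oligo may work poorly. The ligation controls would reveal neither problem. Ask technical support for your version's exact target and known issues, and compare it with the TaqMan target and public neuronal small RNA-seq reads. To test directly, run synthetic miR-124 of the annotated and dominant lengths separately. Detecting only one implicates the end, and neither, the reagents.

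Keep the dataset for fold changes in miRNAs clearly above background, but redo the figure. Missing miR-124 inflates every other share, and it could well be the leader.

1. On the same RNA, run qPCR for miR-124 and at least two anchors, meaning miRNAs well above background on both platforms wherever used, such as miR-302a and miR-96.
2. Normalize counts to the positive controls, and confirm that anchor fold changes match qPCR normalized to a reference such as 5S rRNA.
3. For each sample and anchor, estimate miR-124 counts as anchor counts × 2^(anchor Cq − miR-124 Cq).
4. Replace the failed reading with the average estimate, labeled as qPCR-derived, and recompute totals, shares and ranks.

This assumes similar assay efficiencies and representative anchor probes, so report the spread between anchors and check that the ranking holds with each alone. If exact percentages matter or the ranking is close, use qPCR with synthetic standard curves, or small RNA-seq with randomized adapters.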